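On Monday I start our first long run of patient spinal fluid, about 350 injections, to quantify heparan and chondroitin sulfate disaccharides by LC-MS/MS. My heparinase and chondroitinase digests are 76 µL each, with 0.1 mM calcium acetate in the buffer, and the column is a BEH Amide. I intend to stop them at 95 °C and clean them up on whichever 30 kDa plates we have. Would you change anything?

Yes. Between digestion and heating, put 4 µL of 50 mM EDTA into every well, including calibrators and blanks, to reach 2.5 mM. Your heating step handles the enzymes; the excess EDTA is there to preserve the column. Without it, separation reportedly declines fast, and merged isomers can exaggerate concentrations. Calcium is the suspected culprit, though that is unproven, so reinject a pooled sample regularly and watch your closest isomer pair.

Also, pick regenerated cellulose plates specifically. Those made of polyethersulfone or polypropylene can fill your spectra with PEG-like peaks.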